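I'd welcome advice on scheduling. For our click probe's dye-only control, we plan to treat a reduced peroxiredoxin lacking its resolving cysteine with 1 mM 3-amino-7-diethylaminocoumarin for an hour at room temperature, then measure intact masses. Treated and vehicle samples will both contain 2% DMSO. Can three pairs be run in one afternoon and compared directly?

Reply: Solvent effects are the usual concern, but your DMSO is matched. A subtler question is whether the incubation creates forms that you would misattribute, as cell lysate does when it adds phosphates to a protein being made for another assay. That requires an extra reactive ingredient. In these controls it is usually the azide on the dye precursor, which at millimolar levels can modify this thiol within an hour without copper or alkyne, giving a sulfenamide (azide minus N₂) and a −32 Da species. Your dye is the amine, so that reaction is unavailable.

Go ahead with one afternoon. Prepare three independent pairs, desalt after the hour, alternate treated and vehicle injections, and compare each spectrum with its partner using the same deconvolution settings.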